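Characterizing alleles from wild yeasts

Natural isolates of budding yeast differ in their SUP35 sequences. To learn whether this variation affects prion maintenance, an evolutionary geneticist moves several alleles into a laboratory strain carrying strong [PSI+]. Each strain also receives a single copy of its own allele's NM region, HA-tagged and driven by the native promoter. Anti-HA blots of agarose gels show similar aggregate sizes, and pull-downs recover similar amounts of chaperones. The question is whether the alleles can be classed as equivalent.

These data support only the statement that no difference is detectable while tagged NM is present. NM lacks the folded C-terminal domain, and its incorporation into aggregates can cancel a size difference between alleles. Low copy number, native regulation and a matching sequence do not prevent this. The fragment may attract chaperones more readily and so offset poor fragmentation, but that explanation is unproven.

The first of the following steps matters most.

1. Compare each allele with the reference in strains containing no tracer. Use semi-denaturing agarose electrophoresis (SDD-AGE) and a Sup35 antibody, at matched protein levels. Draw conclusions about the allele from this comparison.
2. For pull-downs, tag the matching full-length protein by placing a small epitope between its M and C domains.
3. Run tagged and tracer-free pairs on one gel. For each allele, accept the tracer only if any shift keeps its direction and approximate magnitude.
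4. Heat equal lysate portions in SDS at 53°C and 100°C, and measure the Sup35 entering an SDS-polyacrylamide gel. The soluble fraction, s, is the 53°C signal divided by the 100°C signal. With the validated tracer, binding = co-captured chaperone / [captured Sup35 × (1 − s)].
5. Test small or absent shifts independently in tracer-free cells. Deplete heritable seeds with 3 mM guanidine hydrochloride for about 12 hours, stopping before cells are cured. Wash, then count seeds during recovery. Provided conversion is unchanged, slower recovery with larger aggregates and more soluble protein indicates impaired fragmentation. Steady-state counts can miss the defect, while a weakened Hsp104 allele can magnify it.

Evidence for masking is confined to one deletion in strong [PSI+] and one background, and small changes in repeat number can read alike with or without NM. The natural alleles may therefore be equivalent after all, which the tracer-free strains will show.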